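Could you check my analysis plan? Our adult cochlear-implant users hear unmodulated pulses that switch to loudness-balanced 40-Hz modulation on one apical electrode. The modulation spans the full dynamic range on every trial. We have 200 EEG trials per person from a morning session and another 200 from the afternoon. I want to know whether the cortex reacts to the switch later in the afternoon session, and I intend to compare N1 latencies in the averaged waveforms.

Your plan suits the question. The change response causes trouble when people follow it down through shallower depths to estimate an encoding threshold. It tends to disappear while modulation is still encoded, and a steady-state response verified as neural is then the better measure. All your trials use full depth, where most users have a change response, and you are estimating no threshold.

Go ahead with the usual analysis. Remove the pulse artifacts, and use identical channels, filters and rejection rules for both sessions. Cut epochs around the switch, subtract the preceding baseline, and average each session separately. Choose the N1 search window beforehand and pick peaks without knowing which session you are viewing. Compare odd and even trials to confirm that each peak repeats.

Subtract morning from afternoon latency for each person, and report the mean difference with its confidence interval. Someone without a clear peak has no measurable latency, so state how many such people there were. Describe the outcome as the timing of the cortical reaction to a stimulus change.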